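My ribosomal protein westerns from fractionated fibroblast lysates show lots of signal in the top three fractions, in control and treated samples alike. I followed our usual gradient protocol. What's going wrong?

My best guess is that the ribosomes are breaking up during preparation, since both conditions are affected. A little signal at the top is normal, but most should be deeper. The UV trace, or an RNA gel across the fractions, is the quickest way to narrow it down.

If polysomes are missing and subunit peaks are large, suspect EDTA, too little magnesium or harsh lysis. Excess EDTA can also release some proteins, such as RPS10 and part of RPLP0, leaving them at the top while the rRNA runs deeper. Remake the lysis buffer and sucrose with 20 mM HEPES pH 7.4, 100 mM KCl, 5-10 mM MgCl2 and 100 µg/ml cycloheximide. Lyse in 0.5-1% Triton with EDTA-free protease inhibitors. A swollen 80S peak with smeared rRNA points to RNase, so add inhibitor and work quickly on ice.

If intact rRNA is crowded near the top, the run was probably too short. A 10-50% gradient in an SW41 needs about two hours at 36,000 rpm. With few, large fractions, the third may already include 40S.

If the trace is normal, suspect the blots. Loading equal protein distorts the distribution, and TCA recovers poorly from dense sucrose, so load equal proportions and dilute threefold before precipitating. The protein-rich top fractions also attract nonspecific bands, so check the size and try a second antibody.

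Include lysate from subconfluent, freshly fed cells next time, because confluent fibroblasts have few polysomes anyway.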